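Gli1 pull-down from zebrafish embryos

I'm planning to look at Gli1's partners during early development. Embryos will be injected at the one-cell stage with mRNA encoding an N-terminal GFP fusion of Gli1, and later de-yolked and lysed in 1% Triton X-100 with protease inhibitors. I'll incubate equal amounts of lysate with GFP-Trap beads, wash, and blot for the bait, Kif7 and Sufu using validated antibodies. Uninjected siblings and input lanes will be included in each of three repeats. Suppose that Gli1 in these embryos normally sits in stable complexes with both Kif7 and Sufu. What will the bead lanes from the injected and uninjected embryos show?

If this experiment misled despite good inputs and clean uninjected lanes, the fault would probably lie in the fusion itself, since a GFP band shows that bait was captured but not that it behaves like Gli1. To erase a partner's band, the tag would have to block its binding site or misfold the protein. That is unlikely here. GFP folds independently, Gli1's N-terminus is largely flexible, and both the Sufu-binding SYGH motif and the zinc-finger region that engages Kif7 lie well inside the sequence. Even a modest change in transcriptional activity would not abolish binding.

The other unseen step is capture through GFP itself, because uninjected embryos test only sticking to the beads. Free GFP would have to retain both proteins through Triton lysis and washing, which is improbable for such an inert protein. A GFP-only injection would confirm this, but should not alter the result.

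The injected bead lanes should therefore show GFP-Gli1, about 27 kDa larger than native Gli1, together with Kif7 and Sufu. The uninjected bead lanes should show none of the three above background, because endogenous Gli1 has no tag. Both sets of inputs should contain Kif7 and Sufu. This demonstrates association with each partner, though not necessarily direct binding or a single three-protein complex.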